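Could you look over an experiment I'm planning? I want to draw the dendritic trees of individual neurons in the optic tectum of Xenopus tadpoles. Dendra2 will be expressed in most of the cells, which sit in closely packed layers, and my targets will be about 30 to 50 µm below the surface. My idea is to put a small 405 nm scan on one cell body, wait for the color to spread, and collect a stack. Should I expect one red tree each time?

Don't count on it. In packed tissue, 405 nm light can convert cells above and below the target, so one apparent tree could combine several. Primed conversion, using blue and red light together, can mark a single neuron in larval zebrafish spinal cord, but you need to check both methods in tectum.

Use a 60x NA 1.30 silicone objective and mount your target close to the coverslip. Deliver 473 nm at 2–4 µW simultaneously with 635 nm at 1–2 mW, measured at the sample. Scan a 4–5 µm circle at 2 µs per pixel for several seconds to a minute. Favor your shallower cells: in gel, the converted zone thickens from about 4 µm at 20 µm deep to about 8 µm at 50 µm.

In a spare tadpole, convert several cells each way at your real depth, to the same unsaturated red brightness, then compare side views. Stay with 405 nm if both are clean, and go shallower if both show red neighbors. If only the two-color method is clean, use it for your reconstructions.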